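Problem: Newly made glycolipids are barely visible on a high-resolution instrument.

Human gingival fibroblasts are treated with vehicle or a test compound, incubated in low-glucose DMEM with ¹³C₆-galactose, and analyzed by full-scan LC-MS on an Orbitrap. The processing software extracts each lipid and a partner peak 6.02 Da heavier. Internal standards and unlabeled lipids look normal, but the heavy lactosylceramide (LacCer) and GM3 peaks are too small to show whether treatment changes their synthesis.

Suspect the medium first. Lowering glucose ought to reduce tracer dilution, yet fibroblasts reportedly label much less in low-glucose or glucose-free DMEM than at 25 mM. They burn galactose poorly and use glucose for energy, ceramide and sialic acid, so restriction probably slows synthesis. Better mass resolution cannot recover lipid that was never made.

The extraction list also misses the main product. Cells convert labeled UDP-galactose into UDP-glucose, so both hexoses become heavy. Even in high glucose, expect M+6 to hold less than a third of labeled LacCer and GM3.

To correct both faults, follow these steps.

1. Seed 12-well plates at about 100,000 cells per well. Include several healthy lines, because their rates differ.
2. On the following day, supply fresh growth medium with 25 mM glucose and 2.5 mM ¹³C₆-galactose. Do not starve the cells first.
3. Collect treated and control wells together at several times from 7 to 38 hours.
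4. Extract the equivalent of 30–50 µg of protein with internal standards.
5. For singly charged ions, add 6.02 to the unlabeled m/z for each heavy hexose. Extract M+6 for hexosylceramide, M+6 and M+12 for LacCer and GM3, and M+6, M+12 and M+18 for Gb3. Amino sugars take up little label and can wait.
6. To assess flow through LacCer synthase, add together labeled LacCer and its labeled products, GM3 and Gb3.
7. Verify that the signal grows over time and that M+12 is the largest labeled form of LacCer and GM3.

The evidence on medium is thin and qualitative, and the explanation is untested. You can check the effect with 24 hours at 0, 5 and 25 mM glucose and constant tracer. Compare both labeled fraction and labeled amount per milligram of protein, leaving the restricted samples undiluted because they will probably be weak. Unless you measure precursor enrichment, report relative incorporation.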